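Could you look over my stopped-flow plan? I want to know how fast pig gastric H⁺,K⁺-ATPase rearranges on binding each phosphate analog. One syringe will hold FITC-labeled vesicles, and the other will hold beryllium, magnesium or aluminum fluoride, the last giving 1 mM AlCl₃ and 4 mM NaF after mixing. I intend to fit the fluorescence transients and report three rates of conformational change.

A stopped-flow transient records anything that changes the label's brightness after mixing, whether or not the pump has changed state. With your enzyme, phosphorylation and beryllium fluoride each add about 7–8%, and magnesium fluoride takes away about as much. Your aluminum mixture produces a much larger fall, which is unlikely to be a faithful report of conformation. You might fit it beautifully and still assign a rate to a rearrangement that never occurs. An inhibition check would not alert you, as the labeled pump responds almost normally to all three analogs.

I would organize the work this way, with all concentrations given after mixing:

1. Record true E2P formation with 5 mM MgCl₂ and 5 mM phosphate as your reference.
2. Record the beryllium transient with 1 mM BeSO₄, 4 mM NaF and 1 mM MgCl₂.
3. Record the magnesium transient with 5 mM MgCl₂ and 10 mM NaF.
4. Examine the aluminum state through structural work or radiolabeled antagonist binding, remembering that the latter describes enzyme with antagonist bound.

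Fit the first three conditions, and take aluminum off the stopped-flow schedule.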